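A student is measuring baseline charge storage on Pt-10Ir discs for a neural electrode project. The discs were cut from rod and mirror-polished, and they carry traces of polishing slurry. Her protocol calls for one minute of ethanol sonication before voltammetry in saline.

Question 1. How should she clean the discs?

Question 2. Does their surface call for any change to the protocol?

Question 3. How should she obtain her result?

Answer 1. She should sonicate as written, then rinse and check that the slurry is gone.

Answer 2. It does not. Sonication causes trouble on pillars made by femtosecond lasing near 10 J/cm², where it can remove 5–10 µm features and lower charge storage without obvious damage. CO₂ snow is preferable there. Her discs are mirror-polished, so they have no such fragile structures to lose.

Answer 3. She should integrate the absolute current over the time of one steady cycle, divide by geometric area, and report that as her baseline.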